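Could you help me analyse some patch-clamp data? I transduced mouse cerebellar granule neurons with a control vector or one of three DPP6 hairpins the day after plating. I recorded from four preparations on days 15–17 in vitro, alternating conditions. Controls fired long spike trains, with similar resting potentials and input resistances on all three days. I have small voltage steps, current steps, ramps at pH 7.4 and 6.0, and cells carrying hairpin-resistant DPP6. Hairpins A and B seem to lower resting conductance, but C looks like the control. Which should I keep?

A hasty verdict that C was simply tested too soon would cost you new cultures for no good reason. That concern applies at 8–10 days in vitro, when these neurons are still changing electrically and DPP6 knockdown appears to have much less effect. Your recordings come from days 15–17, and your controls fire repetitively and have stable resting properties. Go ahead with the ordinary comparison.

1. Calculate each cell's resting conductance as G = ΔI/ΔV from the small steps near rest. Picoamperes divided by millivolts gives nanosiemens.

2. Compare each hairpin with the controls from the same preparation, then summarise those differences across preparations with confidence intervals.

3. Tabulate resting potential, input resistance, threshold current and capacitance. Effective knockdown should depolarise cells, raise input resistance and lower threshold current while leaving capacitance unchanged.

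4. Subtract the mean knockdown ramp current from the mean control current. The difference should rectify outwardly and reverse near the potassium equilibrium potential for your solutions.

5. Check that pH 6.0 reduces resting conductance in controls and has little effect after knockdown, as expected for loss of a TASK-3-like current. Use conductance for this test, because acid also blocks sodium channels and so confounds firing threshold.

6. Confirm that hairpin-resistant DPP6 restores the resting properties.

7. Estimate from your own cells how much conductance remains after the strongest knockdown. If A and B both sit near that floor, report a tie, since this measurement may be unable to separate them.

Keep A and B if they pass these checks. If the interval for C excludes a reduction large enough to be useful, drop it as ineffective in this assay. There is no reason to repeat the experiment in older cultures.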